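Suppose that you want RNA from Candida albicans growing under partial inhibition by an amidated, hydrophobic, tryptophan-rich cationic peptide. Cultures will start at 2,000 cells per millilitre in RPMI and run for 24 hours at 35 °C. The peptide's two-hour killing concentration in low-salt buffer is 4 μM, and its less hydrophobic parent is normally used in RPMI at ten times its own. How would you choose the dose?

Model answer. The only available conversion belongs to a relative that differs in a property on which the conversion may depend. A borrowed number carries its source's characteristics with it, and pulls predictions toward that source. For example, replication speeds taken from other bacteria can understate the excess DNA near a slow grower's replication origin, probably because it also copies slowly. A single inserted gene then looks duplicated.

Here the parent's allowance for salt would probably overstate the new peptide's needs, and 40 μM could leave no growing cells to harvest.

Close analogues need not share a correction. A less hydrophobic one can need about thirty times its buffer killing concentration in RPMI, while a tryptophan-rich one inhibits dilute cultures with no increase, probably because sparse cells and long exposure offset its modest salt penalty. The evidence is thin, but the right dose may lie below 4 μM.

I would test twofold dilutions from 0.4 to 100 μM under the final conditions, find the concentration that cuts XTT metabolic signal by 90%, and start at a quarter to a half of it. Before extracting RNA, I would confirm reduced but substantial growth and mostly intact membranes.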